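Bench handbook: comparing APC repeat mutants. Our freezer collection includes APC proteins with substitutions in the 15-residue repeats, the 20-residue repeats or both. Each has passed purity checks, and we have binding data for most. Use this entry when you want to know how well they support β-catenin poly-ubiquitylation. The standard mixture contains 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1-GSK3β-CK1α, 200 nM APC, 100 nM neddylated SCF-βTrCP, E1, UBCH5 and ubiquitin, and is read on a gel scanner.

1. Add about 5 µM CHIR-99021 to the shared master mix, start with 5 mM ATP, and quench at 30 minutes. Unrestrained kinases on AXIN1 do so much alone that mutants become indistinguishable. Slowing GSK3 hurts APC-free reactions most, opening a window of around sixfold.

2. Verify the dose before spending mutant stocks, because it may not transfer between preparations. Titrate 0 to 20 µM at constant DMSO, seeking the highest wild-type to APC-free ratio with both measurable and substrate left. Repeat whenever kinase or ATP levels change, since the compound competes with ATP.

3. Include a kinase-dead GSK3β tube. Low-micromolar inhibitor leaves the reaction running, so it cannot define zero.

4. Measure f, the share of β-catenin fluorescence carrying three or more ubiquitins. A higher cutoff penalizes APC, which favours shorter chains.

5. Calculate [f(mutant) − f(APC-free)]/[f(wild type) − f(APC-free)] for three independent runs, which isolates APC's contribution.

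6. Repeat at 60 minutes and blot for the phosphodegron, to confirm that the order is stable and follows phosphorylation.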